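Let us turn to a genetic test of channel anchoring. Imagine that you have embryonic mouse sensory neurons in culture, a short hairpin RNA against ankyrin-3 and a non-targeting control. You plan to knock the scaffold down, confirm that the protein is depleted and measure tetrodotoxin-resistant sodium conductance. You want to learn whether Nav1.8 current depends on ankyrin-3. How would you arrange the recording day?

If you simply patch the cultures as they are, expect no detectable fall, even with good knockdown. In these neurons, losing ankyrin-3 shows up in conductance after cAMP stimulation, just as displacing the channel with a peptide does.

So let the knockdown take hold first. Right before recording, give knockdown and control cells alike 250 µM 8-Br-cAMP for 30 minutes at 37°C. Patch both on the same day in 500 nM tetrodotoxin, which leaves mostly Nav1.8, and compare maximum conductance, keeping an eye on capacitance if you normalize.

Can you count on this? In embryonic mouse cultures, yes, the dependence on stimulation holds for both knockdown and peptide. For a different scaffold and channel, it is only something to try. There you would split the cultures and ask whether the percentage reduction from control is clearly bigger with 8-Br-cAMP than without. For the ankyrin-3 experiment in front of us, stimulate both groups and draw your conclusion from them.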